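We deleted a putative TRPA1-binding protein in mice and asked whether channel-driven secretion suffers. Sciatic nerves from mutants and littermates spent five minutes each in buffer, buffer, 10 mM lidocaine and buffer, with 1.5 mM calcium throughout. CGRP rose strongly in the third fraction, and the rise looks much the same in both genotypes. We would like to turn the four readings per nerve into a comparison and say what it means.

Each fraction contains resting CGRP leakage plus whatever the stimulus evokes. Write the second fraction as F2 = B and the third as F3 = B + C + N, where B is baseline, C is channel-dependent release and N is channel-independent release. With a steady baseline, F3 − F2 = C + N.

This difference measures channel function only when N is negligible. That condition fails around 30 mM lidocaine, where wild-type output declines and N grows, supported partly by calcium from internal stores. Equal totals could then conceal a missing channel.

These nerves, however, received 10 mM. Here, removing both TRPA1 and TRPV1 abolishes the response, so N is approximately zero and F3 − F2 ≈ C. Removing either channel alone would cut the value to under a tenth.

The ordinary analysis therefore applies. Calculate F3 − F2 for each nerve, plot the values, and run a Mann–Whitney test between genotypes. Strong, similar responses mean that the deletion causes no major loss of channel-mediated secretion, although a modest effect could lie within the scatter. There is no reason to repeat the experiment at another concentration.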